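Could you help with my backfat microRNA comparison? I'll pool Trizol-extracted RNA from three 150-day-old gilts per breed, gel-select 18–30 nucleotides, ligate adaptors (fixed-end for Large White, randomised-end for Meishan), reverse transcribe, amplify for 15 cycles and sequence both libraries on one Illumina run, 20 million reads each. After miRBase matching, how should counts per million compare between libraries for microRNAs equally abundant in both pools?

RNA ligases capture each microRNA with an efficiency that depends on its sequence and how it folds with the adaptor. Fixed ends strongly favour some microRNAs, while randomised ends even out much of that preference. Such bias largely cancels between identically prepared libraries, but your adaptors change with breed.

Equally abundant microRNAs can therefore give quite different counts per million, often severalfold and sometimes tenfold or more, in either direction. Sharing a run and normalising for depth won't correct this, and you couldn't separate breed effects from adaptor effects. Use randomised-end adaptors for both breeds, ideally with one library per gilt so that you can also estimate variation between animals.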